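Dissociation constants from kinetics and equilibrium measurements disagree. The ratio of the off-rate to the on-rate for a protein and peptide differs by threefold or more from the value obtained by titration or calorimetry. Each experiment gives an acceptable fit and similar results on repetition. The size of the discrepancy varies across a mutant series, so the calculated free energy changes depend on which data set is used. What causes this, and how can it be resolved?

The likeliest cause is an error in active concentration that varies between preparations, followed by a poorly determined off-rate or an additional binding step. First match buffer, temperature and peptide, including its label, then test the wild type and the two most discrepant mutants.

- Concentration errors distort the on-rate through whichever reagent is in excess, and the equilibrium value mainly through the titrant. Quantify both stocks and measure the active fraction by titration well above the Kd. An ITC stoichiometry far from one is a useful clue.
- Off-rates extrapolated from an intercept are unreliable when small. Measure them by displacement, confirming that doubling the competitor changes nothing.
- Titrations overestimate tight Kds when the fixed partner depletes the titrant. Lower its concentration and fit the quadratic equation. For ITC, aim for a cell concentration 10 to 100 times the Kd.
- A conformational step can make the simple rate ratio invalid, even with single exponential traces. Look for curvature in observed rate against concentration, missing amplitude or a slow phase in longer recordings, and fit a two-step model globally if you find them.

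A quick cross-check is to derive a Kd from the existing kinetic amplitudes. Agreement with the titration points to the rates or the kinetic model. If the discrepancy persists, use validated equilibrium values for free energies, and never mix methods within a cycle.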